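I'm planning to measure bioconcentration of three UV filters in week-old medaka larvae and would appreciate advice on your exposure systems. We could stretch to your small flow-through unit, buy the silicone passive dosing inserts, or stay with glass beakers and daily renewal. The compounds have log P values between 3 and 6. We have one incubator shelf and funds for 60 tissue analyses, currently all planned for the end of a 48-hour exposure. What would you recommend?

I would buy the passive dosing inserts and spread the 60 analyses over time. Silicone replaces compound lost to glass and larvae, and the vessels fit on one shelf. The sampling change matters just as much, because a compound near log P 6 may be far from steady state at 48 hours, making a single endpoint an underestimate.

1. Load the inserts with one compound each and equilibrate them with medium in covered glass jars for at least 24 hours. Confirm stable water concentrations before adding fish, aiming well below solubility and at no more than about 1% of the acute LC50.

2. Start with ten larvae per 50 to 100 mL at 25 °C, using one jar per pooled sample. Agitate gently, keep oxygen above 60% saturation and use lighting without UV. Check that this pool size meets your quantification limit.

3. Allocate 18 analyses per compound: duplicate pools at 3, 8, 24, 48 and 96 hours of uptake, then at 4, 24, 48 and 96 hours in frequently renewed clean water. That leaves six for controls and spiked recoveries.

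4. Feed lightly and remove leftovers promptly, as week-old larvae need food over this period. Rinse, blot and weigh each pool.

5. Measure the water at every uptake time, budgeting for this separately. Calculate the bioconcentration factor as the fitted uptake rate constant divided by the elimination rate constant, using measured concentrations.

Daily renewal in beakers is adequate for the compound near log P 3 if a trial with larvae shows that it stays within 20% of its starting concentration over 24 hours. Flow-through becomes worth the cost and space if the inserts cannot hold that range, for example with a rapidly degraded compound, or if you need to follow OECD 305 more closely.

Have everyone handling samples avoid sunscreen and cosmetics containing UV filters, since a fingerprint can swamp the amount in a pool of larvae.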